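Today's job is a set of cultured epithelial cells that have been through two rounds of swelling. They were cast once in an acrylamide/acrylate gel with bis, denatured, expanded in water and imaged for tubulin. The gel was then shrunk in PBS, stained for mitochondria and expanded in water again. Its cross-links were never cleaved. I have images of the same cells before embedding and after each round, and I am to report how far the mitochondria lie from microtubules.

Two expansions without cleavage bring leftover vinyl groups to mind. A bis-acrylamide gel retains some, and a new gel polymerized inside it can bond to them, which may restrict or distort swelling. That is when I would treat the sample with APS and TEMED in water, with no monomer, before the next casting.

These cells, though, were cast once. The same network contracted in salt and swelled again in water. No second network exists for it to bond to, so a radical bath would gain nothing and might damage the dyes.

The usual analysis therefore applies. I will register each round to the pre-embedding image and calculate its own expansion factor from landmark distances, since a gel need not return to exactly the same size. I will inspect the residuals for local warping and align the two rounds on shared structures. Then I will segment both channels, measure from each mitochondrion to the nearest microtubule in the second round's coordinates, and divide by that round's factor.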